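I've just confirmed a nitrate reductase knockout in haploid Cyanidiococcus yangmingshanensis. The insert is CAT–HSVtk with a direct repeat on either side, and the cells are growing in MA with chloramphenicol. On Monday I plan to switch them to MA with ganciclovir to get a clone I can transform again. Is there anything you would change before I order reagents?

Yes, order 5-fluoro-2′-deoxyuridine (floxuridine). Ganciclovir's success in Galdieria does not carry over to your species, where cassette-bearing cells keep dividing and swamp those you want.

On Monday, put the knockout and wild type into chloramphenicol-free MA, each with and without 10 µg/mL floxuridine. By day 7, the treated knockout should be mostly dead and wild type alive. Check that contrast, because the dose is established for only one background. Keep the dying flask, as recombinants should appear around day 21. Then clone them and verify cassette loss by PCR and chloramphenicol sensitivity.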